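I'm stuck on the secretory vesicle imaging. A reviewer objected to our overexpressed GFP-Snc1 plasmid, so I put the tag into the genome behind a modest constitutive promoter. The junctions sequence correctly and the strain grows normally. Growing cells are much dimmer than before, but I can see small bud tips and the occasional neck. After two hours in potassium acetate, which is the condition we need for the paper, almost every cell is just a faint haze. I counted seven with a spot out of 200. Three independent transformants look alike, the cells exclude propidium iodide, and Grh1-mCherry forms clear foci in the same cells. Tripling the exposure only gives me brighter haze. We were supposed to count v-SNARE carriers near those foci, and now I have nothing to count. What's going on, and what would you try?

Most likely, Snc1 is the wrong reporter for this condition. At modest expression it goes diffuse in acetate, for unknown reasons, while its paralog Snc2 stays bright on a few enlarged trans-Golgi network (TGN) puncta and smaller structures. Your strain sounds fine.

I'd tag SNC2 at its own locus with one N-terminal GFP behind the SED5 promoter, or check that yours works too. To distinguish TGN from candidate carriers, use an integral marker such as Drs2 or Tlg2, since starvation can release peripheral ones. Take stacks every ten seconds, as contacts with Grh1 are brief, with strong 50 to 100 ms exposures on a spinning disk, since long exposures blur moving vesicles.

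If Snc2 is hazy too, compare it with untagged cells and the old plasmid strain at 0, 30, 60 and 120 minutes, taking samples for an anti-GFP blot.

- If the fusion stays intact, detection is the likely limit. Try mNeonGreen.
- If free GFP accumulates, it is being degraded in the vacuole. Confirm with CMAC staining and image earlier.
- If the fusion simply declines and the haze matches untagged cells, try a somewhat stronger promoter, checking against native levels.

Also refeed with glucose medium plus cycloheximide. Rapidly returning spots would show that usable reporter was there all along.

If nothing is countable, measure mean GFP intensity around Grh1 foci against random cytoplasmic positions, using a Grh1-mCherry-only control, with immuno-EM as the fallback. Report the 7 in 200 too, but as a result about Snc1, since it doesn't show that v-SNARE carriers are scarce.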